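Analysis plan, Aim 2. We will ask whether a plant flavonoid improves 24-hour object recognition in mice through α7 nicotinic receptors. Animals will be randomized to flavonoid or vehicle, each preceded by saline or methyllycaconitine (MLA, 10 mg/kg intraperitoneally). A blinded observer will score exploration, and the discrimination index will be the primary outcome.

Before interpreting the flavonoid groups, we will test whether our MLA regimen removes a known selective α7 agonist's advantage over vehicle in this task. MLA's performance varies among laboratories, and despite its potency in vitro, this dose appears to occupy only around one in six mouse brain α7 receptors. Persistent improvement could therefore still be α7-mediated. If validation fails, one workable follow-up is NS-6740, chosen for its near-complete brain occupancy at 10 mg/kg subcutaneously. Without demonstrated blockade, we will classify a surviving benefit as inconclusive and retain α7 as a candidate.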